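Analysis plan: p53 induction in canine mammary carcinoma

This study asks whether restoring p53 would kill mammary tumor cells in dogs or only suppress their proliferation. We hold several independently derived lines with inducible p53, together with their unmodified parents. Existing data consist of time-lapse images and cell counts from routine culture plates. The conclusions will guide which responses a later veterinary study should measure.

The primary endpoint will be death in Matrigel-embedded colonies. Matched monolayers will serve as a secondary comparison, because plastic can mask p53-driven apoptosis completely while still displaying arrest. The existing images therefore cannot exclude killing in tumors.

Colonies will form for 48 hours before receiving inducer or vehicle for 72 hours. Parental lines will control for inducer toxicity in both formats. We will stain with calcein AM and ethidium homodimer without extracting cells, then compute dead / (live + dead) over several focal planes. Separate wells will provide cleaved caspase-3 and EdU measurements.

All contrasts will be against vehicle within a line and format. An apoptosis call will require higher dead fractions and caspase staining, with death not restricted to the cores of large colonies, where it can arise spontaneously. Arrest will be scored separately. If only embedded cells die, both outcomes will be presented by format.

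The rationale comes from a single mouse lung model and is not consistently supported across laboratories. We will test whether it transfers to dogs, adding tumor TUNEL and Ki67 staining where feasible.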